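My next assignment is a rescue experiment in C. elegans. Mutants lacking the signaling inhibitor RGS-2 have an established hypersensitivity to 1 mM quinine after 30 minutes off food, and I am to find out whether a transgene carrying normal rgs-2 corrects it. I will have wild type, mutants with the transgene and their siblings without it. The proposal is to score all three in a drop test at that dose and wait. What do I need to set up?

First I should decide whether a single wait answers the question. It misleads when someone uses it to describe what these genes do overall, or to compare strains that change at different rates. Worms lacking RGS-2 or the related RGS-3 avoid 10 mM quinine poorly at 10 minutes off food, then avoid it normally by 30, when they are also hypersensitive to 1 mM. Worms lacking both need about 45 to 60 minutes, so at half an hour the mutations can appear to suppress each other.

My job, though, concerns one established phenotype of one single mutant, at the very dose and wait where it shows. I only need to know whether the transgene removes that difference. One matched time point is the right design.

These are my steps:

1. Grow all three groups side by side with plenty of food, and use young adults.
2. Sort transgene carriers from their siblings, and have someone code the plates so that I score blind.
3. Move the worms to plates without food, staggering transfers so that each group is tested at 30 minutes.
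4. Place a drop of 1 mM quinine ahead of a worm moving forward, and count a response if it reverses within four seconds of contact.
5. Test separate animals from each group with buffer alone.
6. Collect at least 40 fresh animals per condition across three days, with every group represented each day.
7. Compare the fractions reversing, with confidence intervals.

The siblings without the transgene should reverse more often than wild type. If carriers fall clearly below those siblings and back to about the wild-type level, I'll report rescue of hypersensitivity to 1 mM quinine at 30 minutes off food. If they stay with their siblings, I'll report that this transgene did not rescue it. I'm going ahead as proposed.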